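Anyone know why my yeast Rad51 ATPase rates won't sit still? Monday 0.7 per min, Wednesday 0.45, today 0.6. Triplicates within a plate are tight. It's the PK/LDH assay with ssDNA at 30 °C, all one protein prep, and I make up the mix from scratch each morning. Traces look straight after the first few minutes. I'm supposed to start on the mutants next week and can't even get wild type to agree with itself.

My best bet is the fresh mix each morning. Tight triplicates point to something shared by the whole plate. In order, I'd check these:

- The mix may vary in salt, magnesium, pH or DNA. Make one large buffer batch, and freeze single-use aliquots of neutralised ATP and ssDNA. Add NADH and PK/LDH on the day.
- Rad51 may vary with thawing or time spent diluted. Use single-use aliquots, mix gently after thawing and dilute just before starting.
- Plate temperature may differ between days. Prewarm the plate and mix, and always fit the same window after the lag.

To separate them, run two independently made mixes against two protein aliquots on one plate, and see which the rate follows. If all four agree but days still differ, measure the temperature in a dummy well. Also include wells with double PK/LDH, which shouldn't change the rate. If it does, use more or replace it. Keep volumes fixed, since path length enters your calculation, and subtract a no-protein slope, since background NADH loss matters at these low rates.

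Your numbers are all plausible for yeast Rad51, so don't delay the mutants. Put wild type on every plate and report each mutant relative to it across three separate days.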